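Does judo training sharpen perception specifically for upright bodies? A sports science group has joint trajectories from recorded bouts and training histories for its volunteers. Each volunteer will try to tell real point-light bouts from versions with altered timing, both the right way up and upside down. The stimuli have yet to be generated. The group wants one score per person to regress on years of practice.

A time-shifted limb keeps its natural internal motion whenever its joints move through the recording together. Write joint j of limb l as x_lj(t + d_lj). The obvious choice, d_lj = a_l, preserves every limb. Such figures probably still look human, and thresholds barely change with orientation. A regression on that change could miss a real training effect.

We therefore require unequal offsets inside each limb. Set d_lj = a_p(j), where p is a new random permutation for each limb. Draw a_1, a_2 and a_3 uniformly within ±kS/2, with k the strength and S about 1.5 seconds. On headless figures with three three-joint limbs, either scheme uses each offset three times, so total perturbation matches. Yet breaking the limbs roughly halves the upright threshold while leaving the inverted one similar.

Fit 75 percent correct thresholds from separate staircases on k, and regress R = k_inverted/k_upright on practice. Expect R around two. That expectation rests on fighting pairs with limited-lifetime dots, so use lifetimes near 120 milliseconds and pilot both assignments.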